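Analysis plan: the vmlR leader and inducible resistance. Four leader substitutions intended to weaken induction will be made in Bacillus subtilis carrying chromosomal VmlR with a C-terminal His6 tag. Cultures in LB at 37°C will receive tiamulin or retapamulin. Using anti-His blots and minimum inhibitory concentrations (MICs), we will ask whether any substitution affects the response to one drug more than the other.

A quick comparison with wild type would make even a neutral substitution look retapamulin-specific. The tag alone lowers that MIC about eightfold and leaves tiamulin's intact. Impaired ribosome contact and a smaller supply of protein are both candidate explanations for the loss, with neither preferred.

For both drugs, we will first run the parent, tagged strain and vmlR knockout together in replicated twofold dilutions covering all three endpoints. We will report parent/tagged MIC as the tagging penalty and tagged/knockout MIC as remaining protection.

An intermediate MIC will trigger a comparison of parent and tagged transcript induction at three subinhibitory doses, because substantial protection and a strong band do not demonstrate native regulation. If induction differs or resistance nears the knockout's, we will try a new tag and retest.

Otherwise, we will provisionally retain the reporter and select each drug's exposure from its growth and 30-minute blots across a dose series. Every substitution will then be scored against the tagged strain with an unaltered leader.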